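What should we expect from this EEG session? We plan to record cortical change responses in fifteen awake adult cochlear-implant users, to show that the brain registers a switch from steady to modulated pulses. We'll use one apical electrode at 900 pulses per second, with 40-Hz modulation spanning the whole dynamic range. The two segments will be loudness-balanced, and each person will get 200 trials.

Best answer: Many would worry about a jump in overall loudness at the switch, but your balancing takes care of that.

More relevant is that you're relying on an outward sign that an underlying process needn't always give, much as gut bacteria can persist in a mouse without appearing in its droppings. That misleads under conditions where the process continues and the sign drops out. For the change response in implant users, this means partial modulation depths. There it usually disappears despite continued encoding, for unknown reasons, so thresholds fitted to it are inflated or indeterminate.

Your modulation covers the whole dynamic range, however, which is where this response does work, and you aren't fitting a threshold. Expect it in most participants, roughly four in five. Go ahead as planned: average the 200 trials aligned to the switch, look for the usual negative and then positive deflection, and report it as evidence that cortex registered the change.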